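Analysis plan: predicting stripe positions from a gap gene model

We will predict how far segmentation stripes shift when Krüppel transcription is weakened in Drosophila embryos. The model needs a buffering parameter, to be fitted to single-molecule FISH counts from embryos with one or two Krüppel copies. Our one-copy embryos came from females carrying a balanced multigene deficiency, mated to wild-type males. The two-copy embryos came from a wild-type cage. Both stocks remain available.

The usual approach would fit buffering directly to these counts, but the groups differ in maternal genotype as well as copy number. Mothers heterozygous for many genes may make altered eggs that raise even zygotic transcription. Partial compensation could then look complete, and the model would underpredict stripe shifts.

Before fitting, we will do the following.

1. We will check the deleted interval for genes with maternal functions.
2. We will cross deficiency males to females of the control stock. Their one-copy offspring, compared with stage-matched controls, will supply the buffering parameter.
3. We will repeat the original cross alongside it to measure the parental effect.
4. For each direction, we will calculate R, the mean one-copy count divided by the mean two-copy count, and compensation, 2R − 1. Bootstrapping embryos will give intervals for both ratios and their difference.
5. We will report both directions and carry the paternal estimate, with its uncertainty, into the stripe predictions.

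Evidence for this bias is narrow, and our deficiency could shift expression either way or not at all. We will therefore apply no borrowed correction.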